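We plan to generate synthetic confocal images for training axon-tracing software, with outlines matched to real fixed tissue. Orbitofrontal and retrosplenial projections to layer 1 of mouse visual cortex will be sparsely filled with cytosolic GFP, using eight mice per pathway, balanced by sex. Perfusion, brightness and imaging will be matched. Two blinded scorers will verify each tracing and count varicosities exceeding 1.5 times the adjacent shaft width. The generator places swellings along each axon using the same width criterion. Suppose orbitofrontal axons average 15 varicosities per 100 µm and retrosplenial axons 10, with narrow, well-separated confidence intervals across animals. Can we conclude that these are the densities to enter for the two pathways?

I need to work out whether the quantity counted is the quantity the generator takes. Varicosity counts are often used as a stand-in for synapses, and that would worry me, since some swellings lack synapses and some synapses produce little swelling, although findings on the extent of this mismatch are mixed. But this generator draws outlines. A swelling belongs in the training image whether it holds a release site, a mitochondrion or just cytoplasm.

Fixation can bead axons, and the two pathways might differ in their susceptibility even with matched perfusion. That would undermine a claim about living axons. My target is fixed tissue, though, so any such beading is part of what the software should learn to trace.

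What about the optics? Thin shafts lie near or below confocal resolution, so a measured ratio of 1.5 need not be the true ratio of membrane diameters, and a pathway with thinner axons could have more of its swellings missed. Again, I want their appearance in confocal images, and the generator uses the same width criterion on outlines matched to that tissue. Cytosolic GFP shows the outline I need, while matched brightness and imaging keep one pathway from looking more swollen merely because it is brighter.

That leaves errors in the counts themselves. Crossing axons could pass for swellings, or a tracing could jump between fibres, but sparse labelling and two blinded scorers make either an unlikely source of a 50% difference. The intervals are across animals, with eight per pathway and the sexes balanced, so the precision does not come from treating many axons in one mouse as independent.

I see no mismatch between measurement and use that puts these values at real risk. I would enter mean densities of 15 varicosities per 100 µm for orbitofrontal axons and 10 for retrosplenial axons.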